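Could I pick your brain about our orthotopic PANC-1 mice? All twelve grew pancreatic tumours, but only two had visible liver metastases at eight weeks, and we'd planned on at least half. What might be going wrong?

Probably nothing is wrong technically. PANC-1 often spreads slowly, and two of twelve at eight weeks is plausible. In order, I'd consider these:

- The endpoint was too early. Try 12 to 14 weeks in a few mice, if primary burden allows.
- Small deposits were missed. Step section the livers and stain for human mitochondria.
- The host is clearing cells. Nude and SCID mice retain NK activity, so switch to NSG if you haven't.

Stain any saved livers first. Plentiful micrometastases mean you need more time, while clean livers point to the host or line.

If you need dependable liver disease, inject about a million cells intrasplenically, followed by splenectomy, though this only tests colonisation. For spontaneous spread, try orthotopic L3.6pl or AsPC-1.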